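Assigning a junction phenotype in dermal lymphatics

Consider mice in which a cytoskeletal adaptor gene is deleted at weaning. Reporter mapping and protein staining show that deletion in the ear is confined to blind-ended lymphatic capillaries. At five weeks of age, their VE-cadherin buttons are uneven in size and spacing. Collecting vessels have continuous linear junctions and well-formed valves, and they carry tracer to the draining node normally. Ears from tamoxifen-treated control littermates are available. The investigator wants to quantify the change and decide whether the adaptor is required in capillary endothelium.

Compare mutant capillaries directly with littermate capillaries, and interpret a reproducible difference as a requirement for the adaptor in capillary endothelium.

This reading becomes unsafe when a deletion also severely damages collecting vessels. Images of juvenile ear skin indicate that capillaries draining into such collectors can develop disorganized buttons within two weeks while retaining the gene. In the present example, the collectors are untargeted, structurally sound and functional. There is no collector failure to account for the phenotype, and the standard analysis applies.

1. Fix, stain and image both genotypes together, using matching ear regions and identical settings. Code the files so that the scorer does not know the genotype.

2. Select capillaries by their blind ends and network position, with LYVE1 as supporting evidence. Choose fields before inspecting the junction channel, so that striking defects are not oversampled.

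3. Record reporter status for each sampled vessel, since incomplete deletion can dilute a real effect.

4. Measure the length of each button, the gap to the next, and its angle relative to the cell border. Do not count discontinuity itself as damage, because healthy capillary junctions are discontinuous.

5. Set normal ranges from the controls. For each mouse, calculate a summary of each measure and the abnormal fraction, which is the number of buttons outside the range divided by the number scored.

6. Compare genotypes with the mouse as the unit of replication, and report differences with confidence intervals.

7. Present the recombination map and the existing collector observations beside the capillary measurements, since they justify assigning the defect to that segment.

If the difference holds across animals, conclude that capillary endothelium needs the adaptor for normal button organization in the ear at this age. An additional cross to a collector-targeting driver is unnecessary.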